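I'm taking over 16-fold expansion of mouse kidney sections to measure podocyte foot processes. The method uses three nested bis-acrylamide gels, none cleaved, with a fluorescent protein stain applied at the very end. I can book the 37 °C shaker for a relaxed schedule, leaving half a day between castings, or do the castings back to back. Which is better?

Fading during a longer protocol isn't a concern, since the dye goes on last.

The handover between castings matters more. A solid can look finished while still holding reactive groups, and anything assembled inside it by the same chemistry may become grafted to it.

Grafting between my gels would probably make expansion smaller or uneven, so regular foot processes could appear irregular. In kidney that's a suspicion I'll have to test.

I'll take the relaxed schedule, but waiting alone can't be relied on. Half-reacted bis leaves vinyl groups fixed to the gel, where the next polymerization can capture them, so I'll use the gaps to consume them. After each of the first two gels, I'll shake the sample gently in monomer-free water with 0.2% APS and 0.2% TEMED for 2.5 hours at 37 °C. Two half-hour water washes follow, warm and then at room temperature. An adjacent section given only water should reveal whether quenching improves scale or distortion.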